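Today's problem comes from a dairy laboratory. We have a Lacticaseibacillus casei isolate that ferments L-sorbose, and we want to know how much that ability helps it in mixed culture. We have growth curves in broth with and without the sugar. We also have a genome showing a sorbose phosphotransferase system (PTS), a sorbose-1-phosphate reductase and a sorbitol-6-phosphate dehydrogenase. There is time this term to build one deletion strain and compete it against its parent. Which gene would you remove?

A quick experiment with a transporter mutant could tell you that sorbose is nearly worthless when it actually matters. PTS transporters overlap in specificity, so a second one may keep supplying the intact enzymes. You would then be competing two sorbose eaters.

Remove the reductase instead, in frame, after searching the genome for substitutes. You want the first dedicated enzyme that nothing else can replace. The dehydrogenase is riskier because sorbitol metabolism can supply a counterpart.

The evidence for this choice is narrow, so test your isolate. Give washed cells sorbose as their only added sugar for about 72 hours, beside parent and sugar-free controls. Confirm normal glucose growth and rescue by the restored gene.

Now, blocked cells may accumulate harmful sugar phosphate. Divide the area under the mutant's broth growth curve with sorbose by the area without. Allowing for replicate scatter, one suggests a clean block, more suggests continued feeding, and less means inhibition. If you see inhibition, try lower doses. Then compete with and without sorbose, attributing the disadvantage to both nutrition and sensitivity if inhibition remains.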